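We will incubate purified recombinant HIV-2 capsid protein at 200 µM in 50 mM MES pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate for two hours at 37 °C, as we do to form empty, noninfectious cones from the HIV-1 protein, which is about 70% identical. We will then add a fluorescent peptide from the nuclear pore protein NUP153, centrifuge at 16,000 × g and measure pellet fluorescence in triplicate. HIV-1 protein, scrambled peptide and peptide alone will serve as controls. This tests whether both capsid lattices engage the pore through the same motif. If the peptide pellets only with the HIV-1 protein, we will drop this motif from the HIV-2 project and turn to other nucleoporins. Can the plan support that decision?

The decision rests on a negative result, so I need to know what else could leave the HIV-2 pellet dark while the HIV-1 pellet fluoresces.

The dye could make the peptide stick to protein or precipitate in high salt, but a similarly labelled scramble and the peptide-alone tube cover those possibilities. Molar NaCl also weakens electrostatic contacts. However, NUP153 binds mainly by inserting a phenylalanine-glycine motif into a hydrophobic pocket, and a positive HIV-1 result would show that this mode of binding survives both the salt and pH 6. Inositol hexakisphosphate occupies the central pore of the capsomer, away from that pocket, so I don't expect competition.

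The capsid protein has two jobs, though. It supplies the binding site, and it carries the peptide to the bottom of the tube. At 16,000 × g, large assemblies and aggregates will sediment, while monomers, free hexamers and most small particles will stay in solution. Pellet fluorescence therefore depends on how much sedimentable lattice forms as well as on how well the peptide binds.

Can I assume that HIV-2 protein assembles in this buffer? The recipe is established for HIV-1, and 70% identity leaves roughly 70 residues different. Even single substitutions can sharply change capsid assembly or particle shape. The high protein concentration helps, but the salt that promotes assembly also screens the charges through which inositol hexakisphosphate acts, and that balance may differ between the proteins. HIV-2 capsid could remain soluble, form small spheres or aggregate without building the pocket between subunits.

Any of these could give a dark pellet despite a fully conserved interaction, and all three controls would still behave perfectly. Triplicates would simply repeat the failure. A gel would show whether enough protein had pelleted, although it could not distinguish lattice from aggregate.

As it stands, then, the plan cannot support dropping the motif. I would run it with two additions: a stained gel of pellet and supernatant for both proteins, so that fluorescence can be expressed per amount of pelleted capsid, and negative-stain electron microscopy to confirm ordered HIV-2 assemblies. If assembly is poor, that needs fixing first. I would turn to other nucleoporins only if a comparable amount of HIV-2 lattice pellets without the peptide.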